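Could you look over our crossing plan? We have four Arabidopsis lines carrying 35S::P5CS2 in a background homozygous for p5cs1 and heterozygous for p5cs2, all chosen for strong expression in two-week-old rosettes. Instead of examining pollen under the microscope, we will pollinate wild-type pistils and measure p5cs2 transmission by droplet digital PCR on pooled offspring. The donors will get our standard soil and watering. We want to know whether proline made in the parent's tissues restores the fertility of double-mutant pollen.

Change the watering first. 35S-driven P5CS can be strong in rosettes and then fade around flowering, apparently through silencing. Your PCR could accurately report almost no transmission from flowers that never had extra proline. Discarding the faded lines might cost you all four.

Water with 100 mM NaCl (5.84 g per liter) twice weekly, from the onset of flowering until the experiment ends. This can restore floral proline, although the evidence is limited and the mechanism unknown. Grow wild type, untransformed mutant and transgenics with and without salt. Because salt induces native P5CS1, your essential comparison is the salted untransformed mutant.

Before crossing, assay free proline in at least three inflorescence samples per group, and ideally in anthers and pollen too. Salted transgenics should clearly exceed salted mutants and approach unstressed wild type. Lower the dose if wild-type pollen suffers, and check with a promoter-GUS reporter that salt has not shifted expression.

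Use donor flowers formed during treatment. Full rescue means that half the offspring inherit p5cs2, making it a quarter of the pooled alleles. Include a pollen-specific positive control, and test a tapetum driver before generalizing to all surrounding tissues.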